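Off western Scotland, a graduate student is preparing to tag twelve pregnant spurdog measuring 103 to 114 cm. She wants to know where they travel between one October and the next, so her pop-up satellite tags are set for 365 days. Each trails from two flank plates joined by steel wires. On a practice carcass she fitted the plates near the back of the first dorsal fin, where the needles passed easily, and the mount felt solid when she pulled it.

**1. What would she get wrong by approving the mount now?**

She would mistake strength on the day for endurance. In a swimming shark, wires can creep through that thin muscle until the harness falls away, often after six or seven months. Her tracks could end in spring and miss the whole summer.

**2. Which change matters most?**

Her front wire must pass through the cartilage at the base of the first dorsal spine. She should dissect a carcass matching her animals to find a route that misses both the hard spine and the vertebral column, as there is no established depth. On each shark, she then aligns the front plate holes with the spine's base and pushes a hollow needle across, expecting firm resistance. The rear needle runs parallel through muscle, one hole spacing back. She threads both wires and fastens the padded plates.

**3. How will she know whether it worked?**

The placement has only modest field support, so she should assign a cause to every early ending. Recapture and sensor failure are different from shedding, whereas a tag found drifting with its plates and harness suggests the wires pulled out.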